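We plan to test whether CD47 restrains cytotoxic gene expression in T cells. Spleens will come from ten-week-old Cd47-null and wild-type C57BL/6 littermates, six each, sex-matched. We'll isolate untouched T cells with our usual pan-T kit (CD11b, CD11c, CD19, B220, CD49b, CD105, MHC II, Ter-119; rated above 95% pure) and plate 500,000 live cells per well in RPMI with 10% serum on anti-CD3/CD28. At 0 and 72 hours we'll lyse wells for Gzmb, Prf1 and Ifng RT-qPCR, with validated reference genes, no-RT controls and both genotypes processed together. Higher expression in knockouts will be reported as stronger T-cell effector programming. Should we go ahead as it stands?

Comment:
Our littermates, sex matching and joint processing take care of most background and handling differences, and six per genotype is reasonable for a sizeable effect. Activation can shift housekeeping transcripts, but our references are validated. CD47 loss also alters splenic dendritic cells, though supplying anti-CD3/CD28 directly largely removes their role in stimulating the cultures.

The isolation deserves more thought, because the kit defines a T cell as whatever its antibodies leave behind, and its purity rating describes ordinary spleens. It relies chiefly on CD49b to remove NK cells. Immature NK cells and ILC1s with little or no CD49b can slip through, and the cocktail has neither NK1.1 nor NKp46 to catch them. Since CD47 is missing from every lineage and can influence NK homeostasis, we can't assume equal carryover between genotypes.

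For many transcripts, a few percent of stray cells wouldn't matter. However, resting naive T cells express very little Gzmb, Prf1 or Ifng, whereas NK-lineage cells can hold these messages ready. If a contaminant carried fifty times as much per cell, going from one to three percent would raise the bulk signal by about two thirds, with both preparations still above 95% pure. Time zero is most exposed. By 72 hours, activated T cells should dominate, but any fold induction would inherit the distorted baseline, and none of our PCR controls identifies the source cell.

The T cells themselves pose a related difficulty. A larger share of CD8 or memory cells in knockouts would raise all three transcripts, including at 72 hours, without any change within a subset. Plating equal live numbers doesn't correct that.

Unequal composition is a risk we haven't yet measured, but we're fairly sure the present design can't support the intended claim. We'll follow the kit with a sort for NK1.1-negative, CD8-positive, CD44-low, CD62L-high cells, confirm CD3 purity on a spare aliquot from each mouse, and run the same time course on those.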